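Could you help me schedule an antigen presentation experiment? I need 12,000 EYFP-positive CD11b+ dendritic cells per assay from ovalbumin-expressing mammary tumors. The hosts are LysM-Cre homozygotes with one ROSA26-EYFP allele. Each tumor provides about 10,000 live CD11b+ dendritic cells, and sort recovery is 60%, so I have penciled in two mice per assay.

LysM-Cre labeling depends on where a cell lives as well as its type. Even in homozygotes with almost every alveolar macrophage marked, tumors may show labeling in just half of CD11b+ dendritic cells and a fifth of neutrophils, so healthy tissues are a poor guide.

Include that fraction in your yield: 10,000 × 0.5 × 0.6 gives 3,000 cells, requiring four mice per assay. Support for this estimate is narrow and reports conflict. First run a pilot at your harvest date, gate dendritic cells by markers, measure EYFP against Cre-negative tumors, and recalculate.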